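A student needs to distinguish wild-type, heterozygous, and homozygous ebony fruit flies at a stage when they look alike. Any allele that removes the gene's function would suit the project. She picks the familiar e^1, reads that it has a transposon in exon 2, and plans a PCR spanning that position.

Question 1: Why might her plan fail?

Answer: The e^1 site can yield a wild-type-sized product, making all three genotypes look identical.

Question 2: What should she check before crossing?

Answer: Findings differ between laboratories, so she should amplify from her own dark homozygotes. A wild-type-sized band rules out the assay.

Question 3: What should she use instead?

Answer: She should choose e^11, which lacks detectable protein despite elevated mRNA. After locating its deletion, she should flank both breakpoints. Mutant products run about 500 bp shorter, and known heterozygotes must show both bands.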